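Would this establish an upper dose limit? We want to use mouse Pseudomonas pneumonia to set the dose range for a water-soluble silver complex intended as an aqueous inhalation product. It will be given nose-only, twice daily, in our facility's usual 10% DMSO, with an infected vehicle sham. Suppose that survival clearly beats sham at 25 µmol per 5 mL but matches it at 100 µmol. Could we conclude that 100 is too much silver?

Best answer: You would be measuring a mixture and assigning the result to one of its components. That feels safe when the other component is fixed and only the drug varies. However, a fixed ingredient can matter little at one drug level and greatly at another. The resulting downturn looks just like overdose, and a control without drug cannot separate the two.

Your fixed ingredient is DMSO, which the intended product won't even contain. At 10%, it appears able to produce exactly your pattern with soluble silver complexes, eliminating the benefit of a high dose that protects well in water. How it does so is unknown, and few compounds have been examined, so true toxicity remains possible for yours. But you might cap the product at a quarter of its better dose.

All you could conclude is that the high dose fails in that formulation, since having DMSO in every arm doesn't remove it from the dose comparison. To set the limit, give 25 and 100 µmol in sterile water, with a concurrent infected water sham. If you need to connect this to the facility's other work, add the same doses in 10% DMSO as bridging arms with their own sham, and compare the benefits with confidence intervals. A downturn confined to DMSO would implicate the combination, whereas one in water too would point to the compound. Choose the product's dose range from the water arms.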